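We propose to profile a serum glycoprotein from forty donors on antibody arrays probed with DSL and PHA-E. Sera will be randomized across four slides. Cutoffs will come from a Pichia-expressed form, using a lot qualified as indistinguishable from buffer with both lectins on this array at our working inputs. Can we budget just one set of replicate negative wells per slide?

Slide variation might seem the danger, but randomization and per-slide controls address it. The yeast baseline gave me more pause, because a control that responds takes its response out of every result. In cell migration assays, supposedly gradient-free gels can still produce outward drift, possibly through adsorbed attractant, so subtracting them understates directed movement.

Likewise, ECL, GSL-1 and EEL can bind high-mannose yeast protein, sometimes enough to lift cutoffs above true positives. Reports are mixed, which is why each pairing of lectin and control needs checking. However, that error requires the control to bind the lectin actually used, and your qualification excludes this for both DSL and PHA-E.

The budget is therefore sound. Keep one replicate set per slide, set each lectin's cutoff at its mean plus three standard deviations, and proceed.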